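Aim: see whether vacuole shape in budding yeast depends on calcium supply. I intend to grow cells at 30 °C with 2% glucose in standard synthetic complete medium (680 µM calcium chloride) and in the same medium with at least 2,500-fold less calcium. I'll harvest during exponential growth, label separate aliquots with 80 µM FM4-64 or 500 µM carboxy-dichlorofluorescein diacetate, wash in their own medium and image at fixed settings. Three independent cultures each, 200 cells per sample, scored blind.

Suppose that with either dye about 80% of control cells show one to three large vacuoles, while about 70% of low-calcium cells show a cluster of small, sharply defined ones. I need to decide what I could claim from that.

I first ask whether the clusters could be a staining artefact in dead or poorly labelled cells. FM4-64 reaches the vacuole membrane by endocytosis, so slow uptake could leave endosomal dots that resemble small vacuoles. But the fluorescein dye enters by diffusion and labels the lumen after esterase cleavage, so the same trafficking delay wouldn't produce matching clusters. Dead cells tend to stain diffusely or fail to retain the luminal dye. For death to explain the result, most of an exponentially growing culture would have to be dead while still showing crisp compartments with both dyes, which is very unlikely.

I also consider whether the medium change or handling could fragment vacuoles osmotically. Removing 680 µM calcium chloride changes osmolarity by only about 2 mOsm, whereas the salt shocks used to fragment vacuoles involve hundreds. The direction is wrong too, since lower osmolarity favours fusion. Washing each sample in its own medium avoids a further shift, so I can dismiss this.

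I would therefore claim that vacuole morphology depends on calcium supply under these growth conditions. Reducing calcium from 680 µM to nominally about 0.27 µM or less changes the predominant form from one to three large vacuoles, seen in about 80% of controls, to clusters of small ones, seen in about 70% of depleted cells. Calling these vacuoles fragmented is reasonable. The images would leave open whether fusion falls or fission rises, and whether calcium acts directly on either process.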